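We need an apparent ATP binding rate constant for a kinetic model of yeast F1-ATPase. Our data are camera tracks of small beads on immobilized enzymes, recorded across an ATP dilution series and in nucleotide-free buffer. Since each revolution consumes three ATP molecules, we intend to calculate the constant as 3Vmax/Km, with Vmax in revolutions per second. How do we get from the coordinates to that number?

The constant inherits any proportional error in Vmax, so begin with how speed enters a track. A rotor of radius a and speed v gives

z(t) = x + iy = a·exp(2πivt) + noise.

A ring appears only when a is well above the noise. Choosing rings therefore selects on radius, which can exclude most rotors and favor slow ones. If speeds fall by a similar fraction at every concentration, Km and fit quality survive, but a Vmax one-fifth too low makes your constant one-fifth too low. Unwrapping the remaining tracks fails too, since noise crossing the center erases turns.

In the two-sided spectrum of z, rotation adds power only on the forward side, F, while noise adds equally to the reverse side, R, on average. Subtraction thus isolates rotation.

Select single beads with sum(F − R)/sum(F + R) of at least 0.15 above the drift frequencies, raising that threshold until almost no nucleotide-free beads qualify. Take v from the center of a Gaussian fitted to F − R during sustained spinning. Average by concentration, fit the kinetics, and calculate 3Vmax/Km. The bias may differ between setups, so gauge yours by comparing spectral speeds of rings and other rotors.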